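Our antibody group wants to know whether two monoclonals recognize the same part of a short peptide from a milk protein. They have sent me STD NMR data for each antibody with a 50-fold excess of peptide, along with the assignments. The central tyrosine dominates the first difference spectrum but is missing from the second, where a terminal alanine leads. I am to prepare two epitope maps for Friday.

Difference peaks come from peptide that has bound and been released, and that exchange can broaden contacting protons until their STD vanishes, even at this excess. Normalizing would then promote whichever residue stayed sharp. So I will first overlay each unfiltered off-resonance spectrum on free peptide recorded under identical conditions. If the tyrosine broadens severely and selectively with the second antibody, I will call it probably involved, with unmeasurable STD. For that antibody I will drop the percentages and mark broadened and STD-positive protons together, since tyrosine and alanine may both participate.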